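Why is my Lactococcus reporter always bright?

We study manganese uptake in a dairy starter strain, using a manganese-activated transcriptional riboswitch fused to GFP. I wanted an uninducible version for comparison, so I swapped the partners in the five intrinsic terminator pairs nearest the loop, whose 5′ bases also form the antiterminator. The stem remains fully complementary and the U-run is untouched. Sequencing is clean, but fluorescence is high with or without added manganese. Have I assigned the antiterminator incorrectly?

You can't tell yet, because you may have broken the terminator. Four loop-end swaps can be enough, even with every pair preserved and identical GC content.

Remove the aptamer, including the antiterminator's upstream half, from both your mutant and the original. Measure their fluorescence (F), plain cells (B), and an equivalent reporter with no terminator (C). The fraction reading through is (F − B)/(C − B). If the mutant leaks much more, its brightness says nothing against your assignment. If it terminates normally, look for unintended pairing with upstream RNA.

To get your uninducible strain, go back to one swap and add one at a time, making a separate ladder from each end of the overlap. Give every rung the same aptamer-free test. Choose the fewest swaps that hold the complete switch low at both manganese levels while readthrough stays near the original's, relative to your noise and induction range. Check that the ladders agree.

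Don't treat four as a rule for Lactococcus, since it comes from a single terminator in another host. Your ladders will show what yours tolerates.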